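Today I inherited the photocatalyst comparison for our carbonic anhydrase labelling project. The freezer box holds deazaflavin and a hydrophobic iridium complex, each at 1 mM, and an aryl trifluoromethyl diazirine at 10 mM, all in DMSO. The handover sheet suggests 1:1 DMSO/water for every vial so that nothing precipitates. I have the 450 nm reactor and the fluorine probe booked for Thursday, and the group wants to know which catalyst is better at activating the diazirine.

I will test the deazaflavin in PBS, with no DMSO beyond what the stocks bring in. The sheet's solvent looks even-handed, but lit deazaflavin makes dimethyl sulfone from DMSO and falls apart more quickly for doing so. I could mistake a dying catalyst for a slow one, in a medium our enzyme will never see.

For each deazaflavin vial I need 980 µL of PBS at pH 7.4, then 10 µL of diazirine, then 10 µL of catalyst. That comes to 100 µM probe, 10 µM catalyst and 2% DMSO. This much is tolerated, but I know of no established cutoff, so I won't go higher. The iridium gets the same concentrations in 1:1 DMSO/water. I will also swap the media to see how large the effect is with our compounds, giving the buffer results most weight. If I can borrow a water-soluble iridium analogue, it goes into PBS too.

Every vial gets sealed and sparged with argon for 10 minutes, since oxygen intercepts the triplet and the singlet oxygen formed may damage the catalyst. I want exposures of 1, 2, 5 and 15 minutes, plus dark controls. The last point alone could easily be a tie.

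After irradiation I add 100 µM 4-(trifluoromethyl)benzoic acid and integrate its ¹⁹F peak, around −61.4 ppm, and the diazirine's, around −64.2 ppm. The alcohol should grow in around −76.6 ppm. With R as diazirine over standard and R₀ as the dark value, percent converted is 100 × (1 − R/R₀).

If anything stalls, I will compare its absorption spectrum with one taken beforehand and look for the sulfone near 3.1 ppm by proton NMR. My recommendation then waits on labelling the enzyme itself in aerated buffer, where catalysts that tie by NMR can still differ.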